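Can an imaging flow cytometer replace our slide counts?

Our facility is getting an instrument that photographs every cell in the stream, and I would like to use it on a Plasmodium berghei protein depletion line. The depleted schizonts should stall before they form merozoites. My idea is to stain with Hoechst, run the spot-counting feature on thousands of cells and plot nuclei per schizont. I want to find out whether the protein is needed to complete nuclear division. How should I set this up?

Keep the slides, because the instrument counts DNA spots and cannot tell from Hoechst whether each has its own envelope. Collecting more cells will not change that.

In late cultures of the P. berghei pbsip2 conditional knockout, upwards of a third of schizonts can carry over ten Hoechst foci, against a few percent with over ten Giemsa nuclei. Most likely, segregated chromosome sets are sitting together in nuclei that skipped the final division. Giemsa may also miss tightly packed nuclei, and preparation and optics could play a part. Your line and instrument are different, so check them as follows.

1. Set up synchronized depleted and control cultures together, six hours after injecting mice with mature schizonts. Take Giemsa thin smears at two-hour intervals from roughly 18 to 28 hours after injection, continuing past control maturation. Log nuclear counts and merozoite formation separately.

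2. Stain the last samples with Hoechst 33342 (1 µg/ml in PBS, ten minutes, 37°C), and count spots in focused images of singly infected cells.

3. Score smears and set spot thresholds blind to treatment. Sort both counts into 2–5, 6–10 and more than 10. A sensible start is 100 schizonts per stain and condition in each of three independent runs.

4. Compare depleted with control parasites within each method. A small reduction by Hoechst can accompany a large one by Giemsa.

5. Assess replication from total Hoechst fluorescence per schizont. Matching the control makes a major defect unlikely but leaves room for a smaller one.

6. Verify that both methods agree on fully segmented controls, where each nucleus holds one genome, and correct the scoring if they differ.

7. Resolve any disagreement limited to unsegmented cells with an envelope marker or electron microscopy. Several foci inside one envelope indicate an undivided nucleus, while individually wrapped foci show that the smears read low.

Publish the cytometer data as "Hoechst foci" beside "Giemsa nuclei," and let the envelope images decide whether you say that division finished.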